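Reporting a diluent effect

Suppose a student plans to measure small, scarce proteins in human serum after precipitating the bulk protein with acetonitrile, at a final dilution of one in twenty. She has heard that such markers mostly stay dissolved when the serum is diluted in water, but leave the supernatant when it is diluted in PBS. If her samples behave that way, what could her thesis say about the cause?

Most writers would first blame salt. That is possible, but PBS also differs from water in ion type and pH control. She can state the effect firmly: water with 60–65% acetonitrile removes most abundant protein while small markers mostly stay soluble, and PBS closes that window.

To say more, she should spike serum with intact target and compare water, PBS and 140 mM NaCl at 60%, measuring target and albumin in supernatants and pellets. Loss with NaCl but not water points to salt. Loss with PBS alone points to its pH or ingredients. Meanwhile, she should use water and attribute the effect to the diluent as a whole.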